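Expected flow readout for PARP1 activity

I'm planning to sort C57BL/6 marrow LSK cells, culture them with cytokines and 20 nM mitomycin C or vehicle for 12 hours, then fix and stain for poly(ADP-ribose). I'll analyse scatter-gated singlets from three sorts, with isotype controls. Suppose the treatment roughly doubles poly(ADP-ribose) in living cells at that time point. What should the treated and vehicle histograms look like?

Antibody staining of fixed, permeabilised cells reports the poly(ADP-ribose) present in each cell at fixation, on top of background fluorescence. Dying cells can stain abnormally, and scatter gating misses some, but 20 nM mitomycin C for 12 hours is a mild exposure for cytokine-supported LSK cells, so too few should be dying to move the median much.

Expect one main peak per sample, with vehicle above the isotype control and the treated peak shifted to the right. A doubling is only about 0.3 of a decade on a log axis, so the histograms will probably overlap substantially. Across your three sorts, the isotype-subtracted median fluorescence should be roughly twice that of vehicle.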